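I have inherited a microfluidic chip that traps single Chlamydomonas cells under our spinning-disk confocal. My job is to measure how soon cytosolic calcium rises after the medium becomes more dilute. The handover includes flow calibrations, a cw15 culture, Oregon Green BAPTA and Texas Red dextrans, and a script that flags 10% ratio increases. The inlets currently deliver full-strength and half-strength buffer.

I need walled cells first. Although cw15 lacks a normal wall and sounds easier to stretch, such mutants can remain silent on dilution while half or more of walled cells spike. Salt can reverse that ranking, so it cannot validate my choice. The evidence is limited, so I will trap both types side by side.

The second inlet should deliver water with 50 µM CaCl₂, because half-strength buffer is too mild. These spikes are small, so I will flag green/red ratios over 3% above baseline for two consecutive frames, checking unshocked traps for false positives.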